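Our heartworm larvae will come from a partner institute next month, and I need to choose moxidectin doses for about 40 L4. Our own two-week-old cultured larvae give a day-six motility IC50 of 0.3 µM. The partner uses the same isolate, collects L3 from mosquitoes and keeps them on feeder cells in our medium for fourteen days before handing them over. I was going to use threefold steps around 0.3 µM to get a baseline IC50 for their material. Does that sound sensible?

Yes, it does. A change of source calls for a much higher range when the new larvae have developed inside a mammalian host. Those can need around a hundred times more moxidectin than cultured larvae, possibly because culture leaves worms stunted and frail. Your partner's larvae spend their fourteen days on feeder cells, and they match yours in isolate, age and medium. Your existing IC50 is therefore the right centre.

1. Prepare vehicle plus 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM. This covers about thirtyfold on either side of the expected midpoint and allows five larvae per condition.
2. Confirm that the top dose is free of precipitate in complete medium. Keep the solvent percentage equal in all wells, including the control, and record concentrations as nominal.
3. Inspect the larvae on arrival and let them settle in warm medium. Exclude damaged or motionless ones, then allocate the rest at random.
4. If you have larvae of your own available, run them with the same dilutions. This helps separate a supplier difference from a dosing error.
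5. Incubate for six days under your normal conditions, then score immotility by your usual rule, preferably without knowing the doses. Check that the vehicle larvae are still active.
6. Fit the percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C).
7. Make sure the observations span 50%. Describe the estimate as approximate if there is no upper plateau, and give only a bound if the midpoint lies outside the series.

Expect a value in the neighbourhood of your current one. With five larvae per dose, each worm moves the response by twenty percentage points, so repeat the assay before reading anything into a modest difference.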